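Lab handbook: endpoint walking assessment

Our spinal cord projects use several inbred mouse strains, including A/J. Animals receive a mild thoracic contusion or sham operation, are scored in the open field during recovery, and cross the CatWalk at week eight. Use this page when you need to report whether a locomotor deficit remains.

1. For A/J, make girdle support (only both forepaws or only both hindpaws down) primary and four-paw support secondary. Healthy A/J mice have roughly 50% regularity and abnormal print positions, so those standard measures can hide injury.
2. Compute 100 × time on that combination / time analyzed, averaging three or more uninterrupted crossings to reduce noise.
3. Test two-sided against concurrent same-strain shams, because norms differ by strain. Check speed, because slowness increases multi-paw support.
4. Pilot these choices, because the evidence is limited to young adult males.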